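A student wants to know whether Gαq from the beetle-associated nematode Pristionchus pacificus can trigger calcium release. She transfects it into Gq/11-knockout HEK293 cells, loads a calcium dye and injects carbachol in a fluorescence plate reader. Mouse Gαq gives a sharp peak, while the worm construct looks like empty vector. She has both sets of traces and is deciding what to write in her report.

Any signal downstream of Gαq requires both folded protein and productive receptor coupling, so a flat trace cannot distinguish inactivity from unsuitable conditions.

**Does the mouse peak show that the worm protein is inactive?**

No, it only validates the assay. Mouse Gαq manages with the cells' own chaperones and M3 receptors, whereas nematode Gαq may not.

**Should she try the chaperone RIC-8A first and extra M3 afterward?**

She should supply both together, because each can fail alone yet be necessary. For 2.8 million cells, she can combine 3 µg Gαq, 2 µg RIC-8A, 0.6 µg M3 and 2.4 µg empty vector with 24 µg polyethylenimine, then measure after 48 hours.

**How can she check that this applies?**

The evidence comes from IP1 measurements with one protein and receptor, and laboratories' results are mixed. She should compare neither addition, each alone and both, with matched controls lacking Gαq. A real response rises with carbachol dose and exceeds its control across three independent transfections. If nothing responds, she should examine expression and localization.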